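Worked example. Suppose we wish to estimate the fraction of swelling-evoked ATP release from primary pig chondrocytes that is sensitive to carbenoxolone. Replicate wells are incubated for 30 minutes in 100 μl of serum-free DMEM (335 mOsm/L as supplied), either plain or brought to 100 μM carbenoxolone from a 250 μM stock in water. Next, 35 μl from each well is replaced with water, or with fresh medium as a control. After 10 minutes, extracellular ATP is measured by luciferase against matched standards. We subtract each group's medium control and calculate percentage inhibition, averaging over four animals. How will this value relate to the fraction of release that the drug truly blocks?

Cells swell when the osmolarity around them falls, and water added as a drug solvent lowers it just as water added as a stimulus does. Reaching 100 μM from a 250 μM stock requires 40 μl of stock in each 100 μl. The drug wells therefore spend their preincubation at 0.60 × 335, or about 201 mOsm/L, while the plain wells remain at 335.

Replacing 35 μl with water then takes the plain wells from 335 to 218 mOsm/L and the drug wells from 201 to 131. The medium controls differ too: the plain control stays at 335, while the drug control rises from 201 to about 248.

The treated cells have thus already had a stronger hypotonic shock than the intended stimulus, with 30 minutes to release ATP and regulate their volume. A blunted second response would exaggerate inhibition. Conversely, falling to 131 mOsm/L could provoke extra release or membrane damage and hide inhibition. Subtracting the controls cannot remove these effects, and averaging four animals only repeats them.

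The calculated percentage is therefore not a valid estimate of the fraction blocked, and even the direction of its error is uncertain. To obtain that fraction, add 1 μl of a 10 mM stock per 100 μl, give the untreated wells the same volume of water, and include 100 μM carbenoxolone in the drug wells' replacement liquids. Both groups then experience essentially the same osmotic step.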